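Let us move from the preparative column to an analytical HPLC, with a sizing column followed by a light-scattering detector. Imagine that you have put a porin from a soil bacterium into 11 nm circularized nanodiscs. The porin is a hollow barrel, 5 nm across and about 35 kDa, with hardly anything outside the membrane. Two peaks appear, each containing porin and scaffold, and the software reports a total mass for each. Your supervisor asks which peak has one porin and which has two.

Answer that the first peak has two, and you may have it backwards. You would be assuming that the second porin is added to everything already there. But the scaffold is a closed loop, so lipid has to make way.

Subtract 2 nm from the disc diameter, and you have a 9 nm bilayer. Two barrels need 10 nm, so they pull the belt into an oval, which encloses less area. Each barrel covers about 20 square nanometers. Double that for the two leaflets and divide by 0.6 per lipid, and you lose about 65 lipids, or 45 kDa, while gaining 35 kDa of protein. Your mass detector may therefore be unable to settle the question.

The lipid-poor pair can be the more compact particle, so pencil it in as the later peak. It may even run alongside single porins in a smaller belt. This behavior has not been established across many proteins, and roomy discs or big soluble domains may preserve the usual order. Collect each peak separately and count the barrels in cryo-EM class averages.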